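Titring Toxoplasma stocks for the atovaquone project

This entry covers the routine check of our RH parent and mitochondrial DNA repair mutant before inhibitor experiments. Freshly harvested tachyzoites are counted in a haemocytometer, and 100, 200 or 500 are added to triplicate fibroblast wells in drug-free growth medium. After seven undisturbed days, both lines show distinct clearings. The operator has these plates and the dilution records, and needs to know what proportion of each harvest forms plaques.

1. Confirm the medium on the plate record. Under continuous atovaquone, a repair mutant may survive without forming plaques by day 7, and such wells need a vacuole check and about 12 days of incubation. Titration plates contain no inhibitor and already show plaques, so the standard endpoint applies.
2. Fix both lines with methanol on day 7 and stain with crystal violet. Waiting longer lets neighbouring plaques fuse, which lowers the count.
3. Choose an inoculum that gives plenty of separate plaques, because crowded wells are undercounted and sparse ones are imprecise.
4. Count plaques of every size under a stereomicroscope. Each represents one infectious unit, regardless of its diameter.
5. Calculate percent plating efficiency as 100 × mean plaques per well / tachyzoites added per well. Keep the lines separate, since equal haemocytometer counts need not contain equal numbers of infectious parasites.
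6. Log the efficiency, passage number and fixation day so that a decline in stock quality is noticed. Later drug experiments still need their own vehicle wells, because viability varies between harvests.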